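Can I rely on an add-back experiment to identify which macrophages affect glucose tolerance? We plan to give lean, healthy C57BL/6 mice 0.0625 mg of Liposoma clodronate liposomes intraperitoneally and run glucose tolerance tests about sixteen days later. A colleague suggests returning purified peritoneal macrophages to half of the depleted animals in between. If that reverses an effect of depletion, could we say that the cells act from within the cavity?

Add-back is a sensible place to start, but I would not count on it to settle location. Without it, you have a treatment affecting several tissues. Your dose removes most Kupffer cells in the first day, the liver repopulates with TIM4-negative cells, and the TIM4-positive share of omental macrophages is down at around your testing time.

The transfer itself works: inject 100,000 to 200,000 purified congenic cavity macrophages intraperitoneally on day eight and they will engraft. In depleted hosts, however, they also reach the omentum within another eight days. A rescue would support a role for the donor cells, which might be acting from either site.

Begin with total and TIM4-positive macrophage counts in lavage, liver and omentum at 24 hours, in three or four mice each for liposomes and PBS. Then compare undepleted, depleted and reconstituted groups. After the glucose test, look for donor cells and stain for TIM4 at all three sites, retaining TIM4-negative Kupffer cells in the analysis.

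Include the add-back arm, and if it rescues with donors in both cavity and omentum, report rescue by cavity-derived cells and name both locations.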